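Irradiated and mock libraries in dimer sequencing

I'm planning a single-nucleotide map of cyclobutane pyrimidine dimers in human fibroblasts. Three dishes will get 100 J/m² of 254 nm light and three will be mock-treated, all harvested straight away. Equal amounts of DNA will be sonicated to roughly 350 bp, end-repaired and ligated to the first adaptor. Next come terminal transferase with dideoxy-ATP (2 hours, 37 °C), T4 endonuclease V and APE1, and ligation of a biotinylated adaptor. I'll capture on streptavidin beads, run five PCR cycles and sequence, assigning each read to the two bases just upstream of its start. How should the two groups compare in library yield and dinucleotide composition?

The signal begins as dimers between adjacent pyrimidines. At 100 J/m², a rough expectation is one dimer per 5 to 10 kb of strand, and immediate harvesting leaves little time for repair. After sonication to 350 bp, several percent of strands will therefore carry a dimer, and few will carry two. Dimers survive end repair and the first ligation, after which terminal transferase caps the free 3′ ends.

T4 endonuclease V then cleaves at each dimer, and APE1 leaves a ligatable 3′ hydroxyl immediately before it. The damaged bases stay on the downstream piece, so the captured strand contains no dimer to stall PCR. Undamaged, blocked fragments receive no biotinylated adaptor and wash away. Losses during ligation and capture should be similar in both groups, and five cycles should preserve the difference in yield.

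The main competing route is an end that escapes blocking, or one created at an abasic site or by nonspecific cutting. Because undamaged fragments greatly outnumber damaged ones, this background will be visible. To rival the signal, however, it would have to make several percent of all strands ligatable. Most original ends are already occupied by the first adaptor, and two hours of dideoxy blocking should leave only a small residue. That residue should be similar in both groups and have no strong preference for dipyrimidines, so it is unlikely to swamp the signal at this dose.

The irradiated libraries should give clearly more product, roughly severalfold or more, while the mocks give a low but detectable yield. Read on the damaged strand, which is opposite to a read starting from the biotinylated adaptor, most irradiated sites should be dipyrimidines, with TT highest, followed by TC, then CT and CC. Mock sites should broadly resemble genomic dinucleotide composition, with some end bias. Yields should be compared before pooling, because equimolar pooling would hide the difference.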